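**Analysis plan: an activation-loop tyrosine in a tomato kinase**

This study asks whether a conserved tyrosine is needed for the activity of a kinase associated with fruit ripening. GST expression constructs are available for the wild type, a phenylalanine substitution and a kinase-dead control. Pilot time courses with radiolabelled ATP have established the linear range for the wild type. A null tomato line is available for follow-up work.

**Design.** All three proteins will be prepared in parallel as both GST and MBP fusions, with independent preparations. A mutant can fail with one partner and function with the other while wild type functions with both, and neither replication nor another readout would reveal this. Because evidence on its frequency is scant, we will check directly. Cleaved, tag-free portions will provide a precautionary third format.

**Outcome.** Autophosphorylation and substrate phosphorylation will be measured together at equal kinase molarity under linear conditions. Each format will yield (mutant rate − kinase-dead rate) / (wild-type rate − kinase-dead rate). Format differences will be assessed against between-preparation variation.

**Decision rule.** Uniformly near-zero values will mean that the tyrosine is required in vitro, and uniformly retained activity that phenylalanine is tolerated. Discordance will be reported as construct dependence, prompting aggregation, stability and loop phosphorylation measurements. If only one format is usable, the conclusion will name it and remain provisional.

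**Validation.** Mutant and wild type will be compared in null plants under the native promoter at comparable protein levels. Failed complementation alone will not establish a catalytic defect.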